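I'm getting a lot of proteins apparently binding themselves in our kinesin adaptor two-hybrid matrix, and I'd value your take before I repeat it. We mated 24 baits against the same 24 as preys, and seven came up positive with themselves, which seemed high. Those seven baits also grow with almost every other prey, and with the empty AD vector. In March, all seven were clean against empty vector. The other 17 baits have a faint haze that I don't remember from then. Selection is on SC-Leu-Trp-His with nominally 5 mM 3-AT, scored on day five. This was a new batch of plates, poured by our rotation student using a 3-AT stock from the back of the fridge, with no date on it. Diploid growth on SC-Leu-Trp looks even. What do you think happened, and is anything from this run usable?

My bet is that the plates have too little active 3-AT, through a bad stock, a dilution error or addition to very hot agar. Growth with empty AD means those seven are autoactivating, and the new haze on the other 17 suggests weaker selection throughout. Stray histidine in the medium comes next. Changed bait strains are unlikely with all 24 affected.

Before repeating the matrix:

1. Make fresh 1 M 3-AT, filter sterilise it and freeze dated aliquots. Add 5 ml per litre for 5 mM, once the agar is at about 55 °C.
2. Spot the seven bait/empty AD diploids, a few quiet baits and a known positive pair on the suspect batch and on fresh plates with 0, 1, 5, 10 and 25 mM. Keep the inoculum light and score on days three and five.
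3. If fresh 5 mM plates are clean, discard the old batch and stock. If growth persists, check the dropout mix, then retransform the seven and use the lowest concentration that silences each.

Nothing from those seven baits is interpretable, including the self-positives, although coiled-coil adaptors often do homodimerise. Strong growth with the other 17, well above their own empty-vector controls, is worth keeping as provisional. Your SC-Leu-Trp diploids should also be fine, so you can replate them without mating again.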